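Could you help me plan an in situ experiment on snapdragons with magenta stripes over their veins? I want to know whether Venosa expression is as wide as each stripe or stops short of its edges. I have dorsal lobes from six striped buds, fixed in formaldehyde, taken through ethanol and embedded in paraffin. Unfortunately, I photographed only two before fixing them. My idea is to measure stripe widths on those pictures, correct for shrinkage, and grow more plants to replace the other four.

Keep all six blocks, and photograph the sections before you dewax them. Although anthocyanin is soluble, snapdragon colour can persist through fixation, ethanol and embedding, then vanish during dewaxing and in situ processing. Your stripes may therefore still be visible in the very cells you will probe. A shrinkage correction cannot tell you which cells of a curved lobe ended up in a particular slice.

1. Cut a trial section across the stripes, mount and dry it, and view it unstained in brightfield. Look for magenta in the epidermis over the veins, with clear cells between stripes. Leave eosin out of any future preparations, since it could hide this colour.
2. Section the remaining material and check that neighbouring sections show the same pattern.
3. With the paraffin still on, photograph every section destined for hybridization. Fix the exposure and white balance, take an overview and close-ups of the stripe edges, and note slide position and orientation. Include veins and distinctive cells.
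4. Review the pictures before any slide enters solvent, because there is no second chance.
5. Dewax and hybridize normally, including a sense probe to check that leftover pigment is not being read as signal.
6. Photograph the same fields after development. Align each pair on anatomical features, never on the stripe or signal edges.
7. Mark the two kinds of edge independently and count the epidermal cells between them across your buds. Estimate alignment error from landmarks you did not use for alignment, and report smaller offsets as unresolved.

A stripe wider than the signal could reflect timing, as pigment can outlast RNA. The evidence for retention is only qualitative, so compare with fresh tissue before claiming accuracy of a few cells. If your trial section is blank or smeared, use fresh petal photographs showing veins you can identify in sections.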